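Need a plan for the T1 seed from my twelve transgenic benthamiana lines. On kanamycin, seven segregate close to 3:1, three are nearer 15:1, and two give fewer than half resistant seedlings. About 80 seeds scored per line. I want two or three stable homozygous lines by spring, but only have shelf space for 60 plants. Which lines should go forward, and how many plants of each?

Take five of the 3:1 lines forward, with 12 resistant seedlings each. These probably carry one locus, so a third of the survivors should be homozygous, giving a 99 percent chance of at least one per line.

- Choose the five by transgene expression or product level. If you can't screen first, grow eight or nine plants from all seven.
- Keep the other seed in reserve. The 15:1 lines probably have two loci, and the low ratios suggest silencing or poor transmission.
- Bag and harvest each plant separately, allowing about three months to seed.
- Plate about 50 T2 seeds per plant on kanamycin, alongside wild type. Fully resistant families identify homozygous parents.

Keep the three lines with the strongest, most uniform T2 expression, since even single loci can silence once homozygous.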